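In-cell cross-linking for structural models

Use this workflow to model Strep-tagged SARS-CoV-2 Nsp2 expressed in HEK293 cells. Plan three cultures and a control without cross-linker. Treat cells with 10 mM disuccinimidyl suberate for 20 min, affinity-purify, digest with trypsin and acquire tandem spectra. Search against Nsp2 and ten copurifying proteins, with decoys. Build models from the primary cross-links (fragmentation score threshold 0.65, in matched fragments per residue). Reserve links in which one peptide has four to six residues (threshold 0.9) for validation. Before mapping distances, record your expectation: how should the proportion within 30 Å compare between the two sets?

What the spectrometer gives me is a precursor mass and fragments, so I first ask whether something else could mimic a link containing a four-residue peptide. Such a peptide supplies few fragments, and its longer partner could carry much of the score. However, 0.9 matched fragments per residue is a substantially stricter requirement, and eleven proteins offer few alternative peptides of the right mass. If these were largely chance matches, I would see comparable hits among decoys and in the sample without cross-linker, and their distances would resemble those of random lysine pairs. To lower satisfaction by twenty percentage points, roughly a quarter to a third would need to be false. That seems unlikely with these filters.

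I also have to allow for the primary links being used to build the models, which gives them an advantage. That could be large if the models were free to contort around each restraint, but compact domains limit that freedom. The reserved links sample the same protein through the same chemistry, and peptide length reflects the spacing of trypsin sites, with little bearing on the distance bridged. Flexibility or links between copies of Nsp2 should cause violations in both sets.

I would record that the proportions within 30 Å should be similar, with most links satisfied in each and both well above random lysine pairs. The reserved set may come out slightly lower because it was not fitted, but I expect it to serve as useful validation.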